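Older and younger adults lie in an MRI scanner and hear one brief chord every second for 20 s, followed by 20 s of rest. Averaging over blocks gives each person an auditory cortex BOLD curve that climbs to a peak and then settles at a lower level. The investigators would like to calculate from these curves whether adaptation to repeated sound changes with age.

Assume linear summation and no adaptation. If each chord evokes h(t) and chords are Δ seconds apart, the signal is

y(t) = Σₖ h(t − kΔ).

Let h have a positive lobe of area P followed by an undershoot of area N. At the first peak, few undershoots have developed. Later, all phases of h overlap, giving

plateau ≈ (P − N)/Δ.

An event worth 1 for one second and −0.20 for three has net area 0.40. Changing −0.20 to −0.14 gives 0.58. Hemodynamic smoothing preserves their ratio, so the plateau rises about 45% while the onset changes little. Late minus early and late divided by early therefore both shift without any adaptation.

Once the chords stop, the positive lobes finish first, exposing the summed undershoots. This offset carries the information about N that we lack.

Hence, measure the transient T at 4–6 s, the sustained level S at 12–20 s and the offset O at 26–30 s. Compare S between age groups matched on O, and fit `S ~ group + T + O`. A gap at comparable T and O makes altered adaptation more plausible. The model is qualitative and lightly tested, so simulate your own timing as a check.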